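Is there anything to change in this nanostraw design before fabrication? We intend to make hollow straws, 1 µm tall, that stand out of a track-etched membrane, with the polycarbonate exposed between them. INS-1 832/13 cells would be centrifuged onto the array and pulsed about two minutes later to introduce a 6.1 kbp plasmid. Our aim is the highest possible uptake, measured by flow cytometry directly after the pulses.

Make the straws of alumina, and coat the floor between them with alumina too. Centrifugation doesn't cancel the effect of the surface. On flat nanopores, INS-1 cells pulsed soon after spinning get very little plasmid through polycarbonate, even with fibronectin, whereas about 12 nm of alumina, applied by atomic layer deposition, boosts delivery dramatically. With your plasmid size, straws on alumina likewise beat straws on polycarbonate, possibly because the cells seal better. They leave fewer cells at 48 hours, but since immediate uptake is your goal, build the array with an alumina floor.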